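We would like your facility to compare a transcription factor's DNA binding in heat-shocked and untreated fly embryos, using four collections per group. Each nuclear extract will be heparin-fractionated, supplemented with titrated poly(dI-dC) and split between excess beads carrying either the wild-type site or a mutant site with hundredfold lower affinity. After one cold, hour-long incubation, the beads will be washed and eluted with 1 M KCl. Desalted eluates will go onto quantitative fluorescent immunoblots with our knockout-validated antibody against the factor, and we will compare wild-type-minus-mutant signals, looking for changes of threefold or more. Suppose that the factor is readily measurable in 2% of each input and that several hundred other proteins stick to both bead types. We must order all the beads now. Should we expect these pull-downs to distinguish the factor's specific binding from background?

Do several hundred sticky proteins threaten this measurement? They would worry me on a stained gel, but here the signal comes from a knockout-validated antibody at the factor's molecular weight. Those proteins are largely invisible, and with excess beads they are unlikely to crowd out the factor. Any factor that sticks to them or to the matrix should appear on both bead types and subtract out.

Could excess beads drive binding to the mutant site too? This is my most serious doubt, because a hundredfold affinity difference gives little discrimination if both sites are far above their dissociation constants. But the factor is also partitioning onto titrated poly(dI-dC), which suppresses weak capture, and washing preferentially empties the weaker site. I would expect a substantial difference to survive.

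Might I lose the specific complex as well? An hour with excess sites is normally enough for capture, and cold washing generally preserves a tight complex. Then 1 M KCl should release it by weakening electrostatic contacts, and desalting prevents that salt from distorting the gel.

Will enough remain to see? If 2% of an input is readily measurable, splitting it in half and recovering only a fifth gives 50% × 0.2 = 10%, or 10/2 = 5 times that amount. That leaves me comfortable room for losses.

Could something accompanying the factor imitate a heat-shock effect? Endogenous DNA could compete unequally between extracts, but heparin fractionation removes much of it. Fractionation might also select among forms of the factor, though nothing stated suggests this, and it is clearly present in every input. Both bead types receive the same material, so their comparison remains fair.

What would a difference between groups mean? I would read it as a change in recoverable binding activity, whether from abundance or activity per molecule. Four collections per group with a linear fluorescent readout should resolve a threefold change unless the collections are unusually variable.

So would I order the beads? Yes, I would order both types and proceed as planned. I am fairly confident that the wild-type signal will stand clearly above the mutant background.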